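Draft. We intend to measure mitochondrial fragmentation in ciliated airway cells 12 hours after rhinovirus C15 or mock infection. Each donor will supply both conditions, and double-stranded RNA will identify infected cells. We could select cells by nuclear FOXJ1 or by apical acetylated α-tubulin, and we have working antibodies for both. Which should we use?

Comments. Donor differences are already handled by pairing. What matters is whether selection depends on cell health, since a marker that fades with injury leaves a misleadingly healthy sample. In mouse brain, requiring the usual stain for synuclein deposits undercounts death, because unstained deposits, inexplicably, often occupy dying cells.

Selecting by tufts could similarly exclude damaged cells and understate fragmentation. Choose FOXJ1, because by 12 hours infected ciliated cells can lose apical tubulin while remaining FOXJ1-positive. Published experience is mixed, so verify this locally.

1. Set the FOXJ1 threshold on donor-matched mocks.
2. Measure mitochondria in FOXJ1-positive cells, whether tufted or not.
3. Record tubulin separately as apical, dispersed or absent, using sister inserts if channels run short.
4. Check that tufted infected cells retain FOXJ1, and whether untufted positives are enriched among infected cells relative to mocks.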